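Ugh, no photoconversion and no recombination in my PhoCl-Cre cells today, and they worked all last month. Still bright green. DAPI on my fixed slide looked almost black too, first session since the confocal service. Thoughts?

My bet is that the 405 nm light isn't reaching your sample. DAPI and PhoCl both depend on that line, and cells that stay bright green haven't been converted, so you wouldn't expect recombination. Your cells and construct are probably fine.

Most likely the service left the laser disabled or reset your settings. Check that it's on, the shutter opens and the main dichroic is right for 405, including in the bleaching or ROI settings, which are often stored separately. Next most likely is a misaligned or poorly seated 405 fibre, or a failing laser, both of which need the engineer. A shifted pinhole or collimator could dim DAPI too, but would be less likely to abolish conversion.

The quickest check is to view that DAPI slide through the eyepieces with the widefield lamp. If it's bright there but black when scanning, the confocal is at fault. Then ask the facility to measure 405 power at the objective, with 488 for comparison, against their pre-service records. Little or no power confirms a delivery problem. If it's normal, check the detection settings and pinhole, and make sure your objective, zoom, dwell time and iterations match last month's. Reloading the settings from an old image file is the easiest way.

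Meanwhile, you can convert cells with a 405 LED or a widefield DAPI channel, ideally around 385 to 405 nm. Try a short exposure series, look for the green to fade straight away, and score recombination at 24 to 48 hours alongside a dark control. Only if they stay green under a proven violet source would I thaw an earlier vial and check the construct.

Report it today so the repair counts as part of the service. Once it's fixed, set your dose by measured milliwatts, since the old percentage may now deliver quite different power, and start each session with a quick look at the DAPI slide.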